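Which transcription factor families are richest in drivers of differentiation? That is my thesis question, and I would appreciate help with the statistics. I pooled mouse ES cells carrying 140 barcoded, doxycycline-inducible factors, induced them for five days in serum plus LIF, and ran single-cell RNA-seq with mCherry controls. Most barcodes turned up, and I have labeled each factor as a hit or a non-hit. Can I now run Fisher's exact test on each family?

**Best answer:** Get a 24-hour harvest first, because your non-hits may include your best drivers. Potent factors reshape expression within 12–24 hours despite LIF. Their cells then divide less and die more while undifferentiated neighbors multiply. Losing one doubling daily leaves about a thirty-second of their relative representation by day 5. A barcode can remain detectable with too few cells to test, so a family full of strong factors could appear inactive.

Rebuild the labels this way.

1. Induce a few known strong and weak factors separately. Measure markers, cell counts, and death at 12, 24, 48, and 72 hours to find the earliest clear response. The timing evidence comes from one cell background, so yours may differ.
2. Repeat the pool with the main harvest at about 24 hours, unless that check shows slower induction. Add a harvest near 72 hours if you want slower factors. Depleting SSEA-1-positive cells might help then, but this is untested, so retain unsorted controls.
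3. Remove the 140 factors' own genes and compute about 50 principal components. Score each cell as (d − mean)/SD, where d is its distance from the control centroid and the mean and SD come from the controls' distances.
4. Compare each factor with mCherry by Mann–Whitney test at adjusted P < 0.01. Repeat on pluripotency and lineage gene sets, checking separately whether expression rises or falls.
5. List cell counts beside scores. Keep early hits that vanish later, and retest dwindling factors individually.
6. If you intend to claim commitment, withdraw doxycycline after one to three days and profile at day 7. Early profiles show only incipient programs.

Then run your Fisher tests, correcting across families. Treat factors with too few cells at every harvest as untested, and report how many each family contains.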